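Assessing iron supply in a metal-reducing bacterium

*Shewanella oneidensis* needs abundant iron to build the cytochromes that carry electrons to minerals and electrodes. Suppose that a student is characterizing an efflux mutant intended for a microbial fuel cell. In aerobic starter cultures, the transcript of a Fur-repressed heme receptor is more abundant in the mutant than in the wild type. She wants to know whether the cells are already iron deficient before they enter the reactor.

Iron deficiency derepresses many Fur operons at once, whereas a single gene may answer to other signals. In *Vibrio cholerae*, for example, efflux loss induces *hutA* through the envelope stress regulator CpxR. Supplying iron shuts down that response too, making rescue uninformative. *Shewanella* may be wired differently, so the student should identify her gene's other regulators, calculate mutant-to-wild-type ratios for three additional Fur operons, and repeat with *cpxR* removed from both strains. A shared increase that persists supports deficiency. A solitary increase that disappears implicates Cpx.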